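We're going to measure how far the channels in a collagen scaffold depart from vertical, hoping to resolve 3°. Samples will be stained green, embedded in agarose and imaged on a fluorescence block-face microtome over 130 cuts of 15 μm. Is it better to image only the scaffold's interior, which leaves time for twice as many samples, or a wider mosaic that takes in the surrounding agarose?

Ask what in each view could tell you that the sample had moved. When position is recorded step after step, with only the unknown object in sight, slow movement of the whole is read as the object's shape. Averaging more samples won't remove a movement that they share.

With the interior alone, parallel channels that slant look just like upright channels in a creeping block. Two-photon tomography stacks can shift a few hundred microns end to end, mostly on one axis, although neighbouring planes match well. That is probably the work of a blade always travelling the same way, so your microtome is worth checking. Only 0.8 μm per cut would produce your 3°, and you might reject a good fabrication method for making crooked scaffolds.

Choose the wider mosaic, and put something useful in the margin, since blank agarose tells you little. Add fluorescent agarose beads around 90 μm across, so that each survives several cuts, aiming for a few hundred in view. The circles cut from one sphere ought to share a centre. Locate those centres in each stitched plane, pair them with their counterparts in the next, and fit every plane's offset jointly, with one plane as the origin. Graph the offsets and their uncertainties through the depth to see whether your machine has the problem. Then subtract them, make sure that beads left out of the fit run vertically, and measure the channel angles.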